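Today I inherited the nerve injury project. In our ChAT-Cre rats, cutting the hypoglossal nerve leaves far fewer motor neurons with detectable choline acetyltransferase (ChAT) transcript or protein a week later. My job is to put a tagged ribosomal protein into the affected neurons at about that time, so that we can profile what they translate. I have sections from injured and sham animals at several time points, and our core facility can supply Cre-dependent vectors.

Most people would start by crossing in a reporter allele, assuming that a virus must miss neurons with no ChAT. That would cost me months, and it rests on the wrong measurement. Recombination needs Cre protein, which may outlive the transcript or be maintained by transcription I cannot detect. I should look for Cre itself.

I will begin with age-matched shams and calculate the proportion of Cre-positive cells that express ChAT. That gives me the specificity of the line.

The step that matters most uses injured and sham tissue from the planned injection day. I will stain one series for Cre and ChAT protein, and another for Cre and ChAT transcript. In each rat, I will divide the Cre-positive cells without ChAT by the Cre-positive total. If injury pushes that ratio up and leaves the total intact, I can expect to reach the affected neurons. The other time points will show my window. I cannot skip this, since the evidence is from a few neonatal mouse models and says little about how long Cre stays. If it has vanished, I must inject earlier or use a permanent lineage label after all.

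Within the window, I will inject a herpes simplex vector and collect about three days later. Waiting weeks for AAV would miss the stage we care about.

Before profiling, I will count all tagged cells in sections, then sort them by ChAT and transmitter phenotype. They represent transduced cells that had enough Cre sometime between injection and collection. I cannot tell which lost ChAT before the injection.

Cre-negative rats will test leak, while apoptosis staining and total neuron counts will test death. Finally, I will take the excess of tagged, ChAT-negative cells over shams, divide by labeling efficiency, and compare it with the loss of ChAT-positive cells in the same region. A smaller number would suggest that I missed some.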